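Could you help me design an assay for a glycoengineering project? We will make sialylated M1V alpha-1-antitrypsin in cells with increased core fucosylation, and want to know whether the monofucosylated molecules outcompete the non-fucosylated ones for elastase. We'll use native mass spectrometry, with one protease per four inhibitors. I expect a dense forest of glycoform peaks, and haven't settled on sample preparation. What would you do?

Saturating the inhibitor would flatten any preference, but your fourfold excess takes care of that.

The risk lies in thinning that forest by cutting parts off, since an interaction can depend on regions well outside the one being studied. People mapping protein partners in yeast meet this when they delete a membrane anchor and lose real binding, perhaps because it oriented the proteins.

Here the convenient cut is desialylation. In plasma M1V it eliminates fucose's benefit although the fucose survives, probably because the sialylated arms transmit the effect. Your recombinant glycans may differ, but I'd suspect the same, and you could abandon a successful design.

Make undigested protein your primary sample, and regard neuraminidase as a treatment needing validation. Run both preparations with identical elastase doses in three independent experiments. For cleanly resolved pairs separated by 146 Da, compare complex-to-free ratios. If no untreated pair resolves, report a null result from digested protein as inconclusive.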